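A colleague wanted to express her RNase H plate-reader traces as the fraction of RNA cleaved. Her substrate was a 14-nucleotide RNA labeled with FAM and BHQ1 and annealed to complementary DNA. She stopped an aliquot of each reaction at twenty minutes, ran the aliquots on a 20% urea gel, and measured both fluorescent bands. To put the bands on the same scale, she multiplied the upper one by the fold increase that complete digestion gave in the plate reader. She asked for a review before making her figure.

The multiplier needs replacing, because it describes the probe in solution. During denaturing PAGE, BHQ1 can lose most of its ability to quench, and uncut RNA can appear more than half as bright as the same amount of product. Her calculation would then inflate the remaining substrate severalfold. If the true brightness ratio were a little under two, a tenfold correction would make a half-finished reaction look about 15% complete. Omitting the correction would err less, giving a little over 60%.

Chemical modification of BHQ1 is the probable cause, but that is unproven, and the size of the effect is not established across probes. She should measure it as follows.

1. Run no-enzyme and inactive-enzyme controls to locate the uncut RNA, and scan before staining. Assign bands by mobility. A bright control band does not by itself mean that the probe is faulty, and quenching can be tested separately in solution.

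2. Load equal molar amounts of intact and fully digested probe. After background subtraction, divide the product signal by the intact signal to get f.

3. If a fully digested standard is unavailable, run an equally loaded, single-turnover time course in buffer. Provided it is first order, fit product and substrate with one shared k, using P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt). S0 is the initial substrate signal and C is its plateau. Then f = Pmax/(S0 − C).

4. Recalculate each fraction cleaved as P/(P + f × S).

5. Confirm that P + f × S is steady across equally loaded lanes. A rise with cleavage means f is too small. A fall means f is too large or material is being lost.

6. Subtract the inactive-enzyme trace from each plate-reader trace, and scale the result to its gel fraction at twenty minutes, since the reaction may be unfinished. Gel and plate-reader rates in the same buffer should be comparable.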